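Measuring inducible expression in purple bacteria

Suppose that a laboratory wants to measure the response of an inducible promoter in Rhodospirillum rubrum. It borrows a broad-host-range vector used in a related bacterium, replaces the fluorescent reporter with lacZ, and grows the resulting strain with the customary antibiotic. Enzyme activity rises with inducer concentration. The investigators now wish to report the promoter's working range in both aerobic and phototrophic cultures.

Bulk reporter activity averages over cells that carry the plasmid and cells that do not, and the latter can be the majority even in selective medium. Maintenance depends jointly on host, marker, origin and cargo. In Rhodopseudomonas palustris CGA009, for example, either kanamycin or gentamicin supports pBBR1-mRFP, but substituting lacZ or an RSF1010 origin can push kanamycin-selected plasmids below one per chromosome. Gentamicin at 300 µg/mL is consequently the default for that strain. This guidance has limited replication, and its extension to phototrophic maintenance is an inference. Another species requires its own comparison.

Begin with the untransformed host. Under assay conditions, determine how soon each candidate antibiotic halts growth, then spread the cells on antibiotic-free agar and allow ten days for colonies. Prefer a drug that acts promptly and permanently, although weak killing is only a suspected cause of poor maintenance.

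Next, shield the reporter from the marker's transcription with a terminator such as rrnC, or turn the cassette around. Otherwise, read-through may be mistaken for promoter activity.

The decisive test uses the very origin, marker and cargo intended for the experiment. Isolate total DNA from mid-exponential cultures and quantify the marker and a single-copy chromosomal gene by qPCR, accepting standard curves with 90–110% efficiency. Then calculate:

Copy number = marker copies / chromosomal gene copies.

A result below one indicates poor maintenance. Include independent transformants and revived stocks. Where the reporter fluoresces, also count dark cells by flow cytometry, since a satisfactory mean can conceal them.

Repeat these tests in every growth mode, using enzyme activity or RT-qPCR where there is no oxygen for fluorescent proteins to mature. When maintenance fails, try another marker before a higher dose, which may merely slow growth. Integration is an alternative, but its segregation also needs checking in each mode.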